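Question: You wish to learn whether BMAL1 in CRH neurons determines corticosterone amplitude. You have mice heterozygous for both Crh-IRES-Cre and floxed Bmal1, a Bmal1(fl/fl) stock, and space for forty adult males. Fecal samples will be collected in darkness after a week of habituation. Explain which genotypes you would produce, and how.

Model answer: The design depends on an event occurring separately in thousands of cells. Possessing the machinery does not ensure that each cell completes it, and those that fail reduce the measured effect. Similarly, cultured cells can take up abundant plasmid without expressing it, for unknown reasons, so one marker overcounts cells expressing a whole mixture. Here, Cre-positive mice might retain functioning neuronal clocks, and normal amplitude would falsely exonerate the gene.

Specifically, one Crh-IRES-Cre copy can leave BMAL1 in paraventricular CRH neurons and corticosterone rhythms unaffected, probably owing to incomplete recombination. Two copies can eliminate the protein and roughly halve amplitude. I would cross the double heterozygotes to the floxed stock, intercross the Crh(Cre/+); Bmal1(fl/fl) progeny, and select Crh(Cre/Cre) knockouts by typing both Crh alleles. Intercrossing the original mice supplies Crh(Cre/Cre); Bmal1(+/+) controls for insertion effects. Because the dosage requirement is not found consistently, I would compare CRH and BMAL1 co-staining at both doses before filling the cages.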